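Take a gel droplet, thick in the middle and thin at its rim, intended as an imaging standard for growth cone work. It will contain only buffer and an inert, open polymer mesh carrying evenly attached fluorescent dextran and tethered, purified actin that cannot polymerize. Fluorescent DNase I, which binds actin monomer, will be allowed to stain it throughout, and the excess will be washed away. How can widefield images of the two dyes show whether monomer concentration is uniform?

After background subtraction, staining is S = a × c × h + B, where c is monomer concentration, h is thickness and B is other binding. Dextran gives D = k × h, with a and k constant. Therefore, S/D = (a/k) × c + B/D.

The last term is a concern in cells: DNase I also binds filament ends, and cultured Aplysia growth cones retain proportionally more staining centrally after live detergent extraction. This inert gel contains neither filaments nor organelles, so B drops out and S/D is proportional to concentration. Divide the images and compare rim with middle directly.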